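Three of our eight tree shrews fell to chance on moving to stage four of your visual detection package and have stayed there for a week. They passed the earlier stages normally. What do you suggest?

Put the three back on stage three now, since another week at chance will only entrench guessing. I can't see your stage four settings, but most likely the step was too large and they've adopted a habit, such as picking one side, that still pays often enough. Once they're above 80% for two sessions, mix in about 20% stage four trials and build up, changing one parameter at a time.

That mixed session is also your quickest diagnostic. If they get the old trials right and miss the new ones, they're still motivated and the trouble lies in whatever stage four changes. Compare the two settings files, then look at last week's choices and response times.

If more than about 75% of choices go to one side, add correction trials, repeating the trial after an error and leaving repeats out of the score. Check that both ports deliver equally. Very fast responses suggest that they're committing before looking, especially if stage four adds a delay or shortens the stimulus. Restore the old timing, change it in steps of 10 to 20%, and use a timeout of three to five seconds for early responses.

If stage four is the first to require withholding a response, they may still be responding every time, which scores 50% with equal target and blank trials. This doesn't happen everywhere, so check response rates on each trial type. If both are near 100%, reward withholding on blanks, building from one second to the full window.

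If timing looks normal and they fail only on fainter or smaller targets, use a staircase that gets harder after three correct responses and easier after one error. If even the smallest step breaks them, they may have passed earlier stages using a cue that stage four removes, such as a port light, sound or predictable position. Restore it and fade it over several sessions.

Should they fail stage three as well, check whether the three share a box or testing slot, and run a successful shrew there. Check weights and reward intake too, and ask the vet to look at them, eyes included, if the rig is fine. Otherwise, restart from the last stage they can do and advance them manually, while the other five carry on.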